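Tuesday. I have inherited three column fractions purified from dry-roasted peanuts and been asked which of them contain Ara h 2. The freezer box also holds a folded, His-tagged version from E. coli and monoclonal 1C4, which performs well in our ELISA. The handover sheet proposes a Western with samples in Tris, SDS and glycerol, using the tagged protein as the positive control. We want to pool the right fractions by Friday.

What would a blank lane tell me? With that buffer, very little. It lacks reductant, and 1C4 can miss unreduced Ara h 2 from roasted peanuts completely. The recombinant shows up either way, so my control would look fine while I threw away good fractions. My instinct is to protect the disulfides, but neither the fold nor our ELISA tells me what this antibody needs on a membrane.

So I will reduce. I need three volumes of each fraction plus one of 4× buffer containing 300 mM DTT, heated at 95 °C for 10 minutes. I will load 2 µg per lane, put DTT-free portions several lanes away, and stain a twin gel with Coomassie to see that protein is there.

I am looking for a 1C4 doublet around 16–18 kDa, a little below the tagged control. Any fraction showing it after reduction is a candidate for pooling, even if its untreated partner is blank. Nobody has established why this happens, and the evidence is only qualitative, so those paired lanes are my own check.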